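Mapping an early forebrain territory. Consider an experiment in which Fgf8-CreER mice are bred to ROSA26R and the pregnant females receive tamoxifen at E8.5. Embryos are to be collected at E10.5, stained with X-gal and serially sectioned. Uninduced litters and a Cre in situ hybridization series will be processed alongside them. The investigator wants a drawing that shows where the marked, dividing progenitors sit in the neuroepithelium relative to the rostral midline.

The choice of reporter follows from the cells to be scored. Extra work is needed when an unstained part of an older forebrain is taken to receive no neurons from a lineage, because such a region can hold real descendants. Mistimed or inefficient recombination is the first thing to examine, as ROSA26R marks most adult forebrain neurons given an appropriate driver. Laboratories differ in how complete they find that marking, and there is limited evidence that some neurons are missed. Anyone claiming an absence should therefore verify neuronal labeling in their own material and compare a neuronal reporter such as Tau.

Here, however, the cells to be located are progenitors. ROSA26R is the right reporter for them, whereas Tau would miss the very population being drawn. A second cross would cost animals without helping to answer the question.

Proceed with the ordinary protocol. Use the uninduced embryos to exclude leak and the in situ series to exclude ectopic Cre, then plot the blue neuroepithelial cells against the midline on each section.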